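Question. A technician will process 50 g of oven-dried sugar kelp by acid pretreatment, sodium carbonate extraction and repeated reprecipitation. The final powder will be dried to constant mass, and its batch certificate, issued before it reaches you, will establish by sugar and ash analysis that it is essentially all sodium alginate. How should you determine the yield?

Model answer. Moisture is the obvious worry, but both kelp and product are dried. The job does involve naming a whole precipitate after one substance, which inflates the answer whenever other materials make up part of it. That happens with calcium pellets from very dilute acid or alkali extracts of kelp, which can contain more fucose than mannuronic acid and overstate alginate severalfold.

Such an error needs a substantial non-alginate share, and this purified batch's verified composition excludes one. Weighing is therefore sound. Divide the powder's mass by 50 g, multiply by 100, and report the percentage as sodium alginate yield from dry kelp before pretreatment.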